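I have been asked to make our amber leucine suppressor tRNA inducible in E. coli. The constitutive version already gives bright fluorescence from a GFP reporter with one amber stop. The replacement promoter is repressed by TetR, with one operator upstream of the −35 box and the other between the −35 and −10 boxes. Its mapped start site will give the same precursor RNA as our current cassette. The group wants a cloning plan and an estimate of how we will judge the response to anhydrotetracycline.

My first question is what will sit at the 5′ end of this RNA. An operator downstream of the transcription start gets copied into the transcript, and that extension can inactivate a suppressor even in cells with normal RNase P. With such a layout, I would insert a hammerhead ribozyme to cut immediately before the tRNA.

Here, though, both operators lie upstream of the start site, so neither is transcribed. The cell will receive the same precursor that it already turns into working tRNA. A ribozyme would have no foreign leader to remove, and a plain promoter swap is the right design.

I will keep the precursor, its 3′ trailer and the terminator unchanged, and sequence the new junction. Then I will grow the reporter strain with and without anhydrotetracycline and measure fluorescence per optical density. The constitutive cassette will be my positive control, and reporter-free cells will define the background. Dividing the induced signal by the uninduced signal will give the fold induction, which I will report alongside both values.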